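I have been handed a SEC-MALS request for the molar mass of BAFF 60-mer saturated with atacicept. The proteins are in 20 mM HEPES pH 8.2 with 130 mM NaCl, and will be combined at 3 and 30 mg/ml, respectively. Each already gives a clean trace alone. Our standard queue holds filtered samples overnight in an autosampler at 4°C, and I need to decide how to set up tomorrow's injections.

Ordinarily I would bind on ice, filter and queue the vial, but that could leave me weighing only spare atacicept. This complex comes almost entirely out of solution in the cold, and the filter would catch it. I might then blame permanent Fc-dimer bridging, although the solid returns to intact, coated particles at room temperature.

I will first chill a few microliters and rewarm them. If they clear, I will ice the mixture for an hour, spin briefly at 4°C and save the pellet, holding the supernatant until I have checked it for BAFF. That also removes much of the unbound receptor. I will dissolve the pellet in the same buffer at room temperature and clarify it there.

Above all, nothing afterward can be chilled. I will switch off the autosampler cooling and have the column, buffer and collector at room temperature.

A peak near the void could still include aggregates, so I want a gel and micrographs beside bare BAFF before trusting its mass. Recovery is not established, so I will measure mine.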